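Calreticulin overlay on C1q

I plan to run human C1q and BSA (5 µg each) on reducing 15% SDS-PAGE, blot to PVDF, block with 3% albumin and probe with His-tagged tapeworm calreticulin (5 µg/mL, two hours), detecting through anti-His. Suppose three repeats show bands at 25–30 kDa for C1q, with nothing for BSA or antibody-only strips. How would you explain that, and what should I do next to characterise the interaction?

The bands indicate that calreticulin binds one or more of C1q's separated chains, and the next step is to measure binding to native C1q.

Reduction releases the A, B and C chains, which run at roughly 25–30 kDa. Blank BSA lanes argue against general stickiness, and blank antibody-only strips exclude direct recognition by the detection reagents. Because the chains were denatured, the site probably involves a linear or locally refolded segment.

Titrate calreticulin against intact C1q by ELISA or surface plasmon resonance, including an unrelated His-tagged protein and competition with soluble C1q. Then compare globular heads with collagen-like tails to locate binding, and test for inhibition of classical-pathway haemolysis.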